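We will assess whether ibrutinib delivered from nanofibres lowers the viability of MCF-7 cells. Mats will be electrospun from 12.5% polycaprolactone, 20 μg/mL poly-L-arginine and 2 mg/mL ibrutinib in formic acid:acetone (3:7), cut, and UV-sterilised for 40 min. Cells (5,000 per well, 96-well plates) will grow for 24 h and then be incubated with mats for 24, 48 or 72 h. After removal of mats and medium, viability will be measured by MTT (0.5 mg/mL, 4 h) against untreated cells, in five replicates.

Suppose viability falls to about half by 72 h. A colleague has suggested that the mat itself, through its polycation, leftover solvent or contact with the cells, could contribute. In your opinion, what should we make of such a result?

Untreated wells cannot distinguish drug from carrier, so a false result would most plausibly arise from something the mat does. Its possible contributions can be sized using a 1 mg piece in 200 μL of medium.

The formulation contains a hundred times more ibrutinib than poly-L-arginine by mass. Complete release would give roughly 0.8 μg/mL of polycation, below the concentrations usually needed to halve viability. Acetone largely evaporates during spinning, and even 1% residual formic acid would give only about 1 mM, which buffered medium can absorb. Neither is a likely explanation with properly dried mats.

The less visible step is mat removal. Cells scraped off or carried away would be scored by MTT as dead, while the untreated wells would look perfect. However, this would have to remove a large share of an already attached monolayer. Polycaprolactone is generally well tolerated and wets poorly, so a loose piece is more likely to cause modest, uneven losses than a consistent halving.

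By comparison, the same piece holds roughly 16 μg of ibrutinib, nominally 180 μM. Releasing only a tenth would reach the range where it plausibly inhibits MCF-7 cells.

The likeliest reading is therefore that released ibrutinib caused most of the fall, especially if the effect deepens from 24 to 72 h. Identically handled drug-free mats are needed to quantify the carrier's share, and should read much closer to untreated cells. The result would show reduced metabolic activity or cell number, without establishing cell death or BTK dependence.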